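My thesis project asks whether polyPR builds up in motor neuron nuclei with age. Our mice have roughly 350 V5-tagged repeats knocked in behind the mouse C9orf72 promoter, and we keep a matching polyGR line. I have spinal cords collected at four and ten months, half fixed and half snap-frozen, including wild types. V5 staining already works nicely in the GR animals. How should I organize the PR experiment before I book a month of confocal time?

Most people would reuse the V5 protocol, then reach for anti-PR if nothing appeared. Here both may look like wild type although polyPR is present. They share a need for sufficient exposed epitope, so the second failure does not independently confirm the first. Neither your GR staining nor the nuclear signal of short, overexpressed polyPR guarantees success.

Hold the booking and begin with the frozen cords. Amplify cDNA between an upstream exon junction and V5, and calculate 2^(−ΔΔCt) against a housekeeping gene and the GR line. Most importantly, test for protein: homogenize in RIPA containing 2% SDS, sonicate, and centrifuge for 20 minutes at 13,000g at room temperature. Put the supernatant through a sensitive PR sandwich immunoassay, using wild type for background and GR cord for specificity.

Then try both antibodies on a few sections at each age, since this warning rests on limited evidence. Measure nuclei only if staining exceeds wild type. If only the extracts are positive, your thesis can claim expression but must leave nuclear accumulation unresolved.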